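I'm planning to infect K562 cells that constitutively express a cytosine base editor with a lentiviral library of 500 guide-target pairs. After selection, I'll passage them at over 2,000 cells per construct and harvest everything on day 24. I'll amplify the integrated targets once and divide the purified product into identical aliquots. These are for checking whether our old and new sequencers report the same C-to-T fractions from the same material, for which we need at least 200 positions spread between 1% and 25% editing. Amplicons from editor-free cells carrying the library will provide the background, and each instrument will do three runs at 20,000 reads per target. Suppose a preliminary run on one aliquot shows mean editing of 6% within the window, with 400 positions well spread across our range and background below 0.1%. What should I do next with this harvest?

The number to hold against your requirement is the 400 positions spread between 1% and 25%, which is twice what you need. A mean of 6% might disappoint someone trying to maximise editing, but your comparison needs a range of fractions to measure, and you have one.

Those fractions need not faithfully describe what the editor did. Over 24 days, some cells may have silenced it, heavily edited cells may have grown more slowly, and lentiviral recombination may have separated some guides from their targets. PCR could also favour certain molecules. All of that would deserve attention if you were ranking guides. Here it happens before you divide the purified product, so both sequencers receive the same mixture, whatever its history. An earlier harvest might give different values without giving a better test.

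Is the low end measurable with enough precision? At 20,000 reads, a position edited at 1% yields about 200 edited reads, for a sampling error of roughly 0.07 percentage points per run. At 25%, the error is about 0.3 points. Background below 0.1% is at most a tenth of your smallest signal, and the editor-free amplicons will reveal whether the other instrument has a higher error floor. Three runs each will let you set any systematic difference against ordinary variation between runs.

The preliminary result comes from only one run, so a few positions near the boundaries may move outside your range when measured again. With errors that small and the positions well spread, there is no realistic prospect of losing half of them. Positions in the same target share reads and are not wholly independent, but editing windows are only a few bases wide, so your 400 must come from many different targets.

I see no reason to repeat the infection or push editing higher. Use this harvest, and send the aliquots and background amplicons for the three planned runs on each instrument.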